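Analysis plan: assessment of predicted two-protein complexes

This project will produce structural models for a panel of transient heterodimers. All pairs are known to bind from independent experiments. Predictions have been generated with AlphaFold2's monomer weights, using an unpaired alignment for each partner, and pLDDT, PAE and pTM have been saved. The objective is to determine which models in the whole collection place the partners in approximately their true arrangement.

The primary measure will be cross-interface energy. It tends to separate near-native from incorrect models better than pTM or interface pLDDT, probably because misplaced chains make little contact. Whole-model pLDDT mainly reflects folding and will not be used.

To keep clashes from distorting energies, all structures will first pass through Rosetta FastRelax with backbone and side-chain coordinate constraints and no constraint ramping. We will include input side chains, -ex1 and -ex2 rotamers, hydrogen optimisation and His/Asn/Gln flips. We will then run InterfaceAnalyzer with REF15, sort from most negative upwards, and provisionally accept values at or below about −16 Rosetta units. A pTM above 0.8 will add support but will not be required.

Validation is necessary because findings elsewhere are mixed and energy varies with interface size and protocol. Using related complexes of known structure, we will compare energy with confidence, select thresholds maximising sensitivity plus specificity, and bootstrap by complex. We will also test whether energy still outperforms interface area once models without contacts are removed.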